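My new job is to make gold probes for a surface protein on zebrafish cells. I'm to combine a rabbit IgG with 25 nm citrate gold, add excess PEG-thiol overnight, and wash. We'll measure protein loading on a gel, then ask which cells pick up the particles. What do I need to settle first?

I must test antigen binding after the final wash, using a dot blot with antibody-free gold alongside. Adding antibody first guarantees nothing, since unmodified cetuximab can be undetectable after this backfill and wash. Labs see different outcomes, so my IgG needs its own check. A sulfur-terminated PEG linker keeps about half the input. If my adsorbed probes bind well, I'll keep them. Otherwise I'll react the IgG with 2.5 equivalents of 5 kDa OPSS-PEG-SVA, overnight at pH 8.6 and 4 °C, before it meets the gold.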